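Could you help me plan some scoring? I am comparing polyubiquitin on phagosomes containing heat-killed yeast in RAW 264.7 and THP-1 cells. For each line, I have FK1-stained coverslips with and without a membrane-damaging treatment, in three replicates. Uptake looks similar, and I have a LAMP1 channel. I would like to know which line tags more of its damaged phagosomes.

Begin with your intact cells, comparing damaged and undamaged phagosomes at identical, unsaturated settings. If they separate clearly in both lines, count rings. FK1 also labels cytosol, so a brighter line could score falsely low despite equal uptake.

Only if that background hides your positive control do you need to homogenize both lines gently and stain phagosomes from the postnuclear supernatants.

This advice comes from Legionella vacuoles, which are usually scorable in intact mouse marrow macrophages and U937 cells. Reports of masking conflict even there, so let your own controls decide for yeast.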